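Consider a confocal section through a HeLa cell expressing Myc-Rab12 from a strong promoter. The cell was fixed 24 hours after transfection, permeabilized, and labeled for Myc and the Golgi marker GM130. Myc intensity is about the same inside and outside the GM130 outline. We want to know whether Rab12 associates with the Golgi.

Each Golgi pixel records bound protein M plus cytosolic protein C, so its contrast against neighboring cytoplasm is roughly 1 + M/C. Overexpression makes C large, whichever end is tagged, pushing contrast toward one. We must therefore shrink C, and do so before fixation locks it in.

Treat unfixed cells with 40 µg/mL digitonin in acetate buffer for 5 minutes on ice, wash away the cytosol, then fix. Whatever part of M resists extraction now stands out.

Outcomes differ among laboratories, so confirm that soluble GFP leaves while GM130 keeps its shape.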